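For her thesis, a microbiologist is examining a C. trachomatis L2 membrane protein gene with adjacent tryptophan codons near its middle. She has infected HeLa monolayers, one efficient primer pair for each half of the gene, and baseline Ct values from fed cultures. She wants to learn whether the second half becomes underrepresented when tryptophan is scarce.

Most people would first omit tryptophan from the medium and confirm trpRBA induction. Following the RNA shows why that is insufficient.

Suppose N transcripts contain the upstream site, and a fraction f also retain the downstream site. Because PCR doubles each template per cycle, 2^(Ct5′ − Ct3′) estimates Nf/N, or f. Starvation lowers f only if the gene is susceptible and the shortage is severe enough. An unchanged f therefore has two explanations.

Starvation markers cannot separate them. Omission can induce trpRBA roughly a hundredfold and establish persistence while leaving f unchanged in susceptible ytgCR, perhaps because host tryptophan sustains tRNA charging. This rests on sparse evidence from one gene, so she should test mild and harsh conditions together.

She should compare fed cells with tryptophan-free cultures given either vehicle or 120 µM indolmycin between 8 and 28 hours after infection, then confirm using titrated interferon-gamma. A decline in ytgD:ytgA from its fed baseline demonstrates that a treatment can cause polarity. Only with that decline under indolmycin does constant f count against susceptibility.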